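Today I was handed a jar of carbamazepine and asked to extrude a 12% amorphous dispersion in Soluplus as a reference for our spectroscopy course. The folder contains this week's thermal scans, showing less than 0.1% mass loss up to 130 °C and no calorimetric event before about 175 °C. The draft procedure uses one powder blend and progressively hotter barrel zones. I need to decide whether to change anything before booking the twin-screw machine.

My first question is whether this powder has lattice water to lose. Carbamazepine dihydrate can become disordered on dehydration and then recrystallize at about 85–90 °C, while Soluplus is still too stiff to absorb it. With that material, I would melt and plasticize the polymer, cool it, and add the drug just before strong kneading.

However, the dihydrate is about 13% water, and this jar loses practically nothing. It is anhydrous, so it has no dehydration step and no fleeting disorder for me to catch. Adding it to a cool melt would only slow its dissolution.

I will keep the draft procedure. For 200 g, I will blend 24 g of drug with 176 g of Soluplus and feed it at the main throat. Heat and shear must dissolve the crystals, so I will start with the kneading zones around 160 °C and watch the torque. I will check the strand between crossed polarizers, increase mixing or temperature if crystals remain, and assay for degradation before handing it over.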